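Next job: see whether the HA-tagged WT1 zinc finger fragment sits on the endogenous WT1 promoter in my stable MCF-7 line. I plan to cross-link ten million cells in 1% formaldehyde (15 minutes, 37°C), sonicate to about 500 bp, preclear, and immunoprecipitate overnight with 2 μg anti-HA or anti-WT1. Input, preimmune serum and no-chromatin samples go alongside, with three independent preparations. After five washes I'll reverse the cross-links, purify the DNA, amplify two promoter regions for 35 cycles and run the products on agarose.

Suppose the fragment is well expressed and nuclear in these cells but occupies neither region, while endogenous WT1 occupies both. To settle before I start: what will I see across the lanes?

If I ended up wrongly placing the fragment on this promoter, with my controls looking fine, the anti-HA beads must have recovered promoter DNA by a route that preimmune serum did not share.

My first suspect is indiscriminate chromatin recovery followed by sensitive PCR. Ten million cells supply a few tens of millions of promoter copies. If roughly 0.001 to 0.01% survives washing and I amplify a few percent of that, each reaction gets some tens of copies, around where 35 cycles can give a faint band. But ordinary sticking to beads and immunoglobulin also affects the preimmune sample, so I would see it there. Preclearing and five washes should keep it below a real WT1 signal, provided the PCR has not plateaued.

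The route that preimmune serum cannot reveal is formaldehyde trapping the abundant fragment on DNA it is merely passing. Fixation at 37°C favours this somewhat, but fleeting contacts are captured inefficiently and spread across the genome. To mislead me, they would have to lift these particular regions several-fold above background, which is possible but not my expectation. Hitching a ride on endogenous WT1 is also unlikely, since WT1 self-association depends mainly on the N-terminal region that the fragment lacks.

For both regions, then, I expect a strong input band, a clear anti-WT1 band, and an anti-HA lane that is blank or about as faint as the preimmune lane. The no-chromatin lane should be empty. Anti-WT1 will be positive whether or not it also recognises the fragment, because endogenous protein is there. I will judge HA against preimmune serum, and if both give substantial bands, I will use fewer cycles or qPCR before reading anything into them.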